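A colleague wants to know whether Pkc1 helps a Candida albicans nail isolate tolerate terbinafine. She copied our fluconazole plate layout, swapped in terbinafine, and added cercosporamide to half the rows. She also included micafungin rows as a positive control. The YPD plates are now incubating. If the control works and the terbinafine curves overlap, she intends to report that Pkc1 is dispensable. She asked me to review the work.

Overlapping curves would not justify that conclusion, and the terbinafine arm should be repeated with staurosporine. Cercosporamide is the more selective compound and works with fluconazole, fenpropimorph and micafungin. With terbinafine it can show nothing even when Pkc1 matters, and it reportedly rescues hypersensitive mutants. Her control can reveal that the stock is active, but cannot reveal whether it is compatible with terbinafine. Swapping antifungals reopens that question, even within the ergosterol pathway.

She should first expose the isolate to staurosporine alone, doubling from about 5 to 1,000 ng/mL, and select the highest concentration that retains about 90% of growth. A reference dose for terbinafine is 37.5 ng/mL. Doses used with fluconazole can be about ten times higher, so she should not simply borrow one.

Next she should run terbinafine gradients with and without her chosen dose, including concentrations that alone reduce growth by less than half. After 48 hours at 30°C, she should read OD600, subtract the blank, and divide by the matching blank-corrected control without terbinafine. She can then compare MIC80 values, the lowest concentrations giving 80% inhibition.

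Before believing any negative result, she needs both a working micafungin control and a check for interference. Better growth with inhibitor at inhibitory terbinafine concentrations indicates antagonism. If she can obtain a hypersensitive strain, she should test for rescue, which would mean changing inhibitors. Her current plates are worth examining for antagonism, since evidence on the cercosporamide problem is narrow and the proposed inactivation between the compounds is unproven.

A negative that survives these checks may be real. Cdr1 overexpression can preserve much fluconazole resistance despite Pkc1 inhibition, although this is not established for terbinafine. A lower MIC80 would support Pkc1 involvement and agree with existing genetics, but staurosporine inhibits many kinases, so firm attribution needs genetic confirmation in her isolate.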